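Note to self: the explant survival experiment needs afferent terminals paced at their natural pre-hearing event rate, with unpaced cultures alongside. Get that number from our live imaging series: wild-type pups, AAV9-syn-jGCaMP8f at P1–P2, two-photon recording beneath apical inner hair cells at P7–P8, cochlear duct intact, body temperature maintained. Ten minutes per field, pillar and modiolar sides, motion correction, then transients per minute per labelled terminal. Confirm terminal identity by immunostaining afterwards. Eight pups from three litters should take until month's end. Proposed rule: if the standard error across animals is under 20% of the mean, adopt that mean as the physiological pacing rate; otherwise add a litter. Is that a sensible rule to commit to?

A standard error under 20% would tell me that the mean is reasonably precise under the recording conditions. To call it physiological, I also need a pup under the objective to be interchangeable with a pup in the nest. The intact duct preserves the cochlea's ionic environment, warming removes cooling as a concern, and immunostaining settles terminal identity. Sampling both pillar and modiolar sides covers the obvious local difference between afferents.

I also need the counted transients to be most of those that occurred, and nothing in the note tests that. The terminals are tiny, and the virus has only about six days to express. If they are faint, small events will be lost in noise in every pup, and another litter will merely tighten an underestimate. Staining afterwards cannot tell me what was detectable during the recording.

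That gives me a doubt, but I cannot reason my way to its size. What has been observed experimentally is that this neonatal viral labelling can give event rates around tenfold below those from transgenic GCaMP6. Low expression may be the reason, though it has not been isolated, and the evidence is too limited for me simply to multiply by ten.

I would not commit to the rule for this series. I would take the pacing rate from eight Snap25-GCaMP6s pups across three litters, imaged the same way at P7–P8, and apply the 20% criterion there. Recording two or three injected pups alongside would show whether the virus grossly undercounts on this microscope.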